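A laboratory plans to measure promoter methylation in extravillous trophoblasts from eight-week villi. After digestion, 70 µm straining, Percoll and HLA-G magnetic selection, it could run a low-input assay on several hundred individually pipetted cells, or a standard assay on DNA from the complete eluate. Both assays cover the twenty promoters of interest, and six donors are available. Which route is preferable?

The larger sample promises steadier measurements, but its identity depends wholly on one marker. Markers often extend to relatives of the population for which they are known, and those relatives need not behave alike. The mouse line G42 illustrates this: it identifies fast-spiking inhibitory neurons in neocortex, but slower cells with broad spikes in piriform cortex.

In villi, the relevant relative is syncytiotrophoblast, which digestion breaks into fragments containing 5–15 nuclei. Each contributes several cells' worth of DNA. Wherever the two populations differ in methylation, the result will shift towards the syncytial value, and a promoter unmethylated only in extravillous cells could look partly methylated.

Choose the pipetted cells, provided that they are chosen by size. Syncytial fragments remain after straining, Percoll and HLA-G selection, probably owing to their weak HLA-G positivity, although physical trapping may contribute. First inspect an aliquot by bright field and Hoechst fluorescence, and measure the mononucleated cells against the fragments, which span about 25–80 µm. Spread the chilled suspension thinly and collect the small cells, reserving some for HLA-G and hCGβ staining. Re-examine the pool for multinucleated bodies before lysing it for DNA.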